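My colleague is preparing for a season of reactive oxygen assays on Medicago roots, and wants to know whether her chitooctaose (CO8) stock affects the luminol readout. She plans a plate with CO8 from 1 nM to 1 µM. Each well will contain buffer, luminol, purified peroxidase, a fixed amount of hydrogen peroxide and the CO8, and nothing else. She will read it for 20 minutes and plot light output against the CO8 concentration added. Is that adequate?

Yes, it is. The time to question an added CO8 concentration is when the solution bathes roots. Medicago lateral roots clear roughly half of it in 10 minutes, so that the figure on the axis describes only the start of the exposure. In those assays, 1 mM acetazolamide before and during treatment slows the decline, and matched solvent controls are reported with it.

Her wells contain no root tissue, and no liquid that has been in contact with roots. Whatever roots do to remove CO8, it cannot happen on this plate. The concentration she pipettes is the right one to plot, and an inhibitor would only be another ingredient that might affect the light signal.

She should include replicate wells without CO8, match the stock's solvent across the series, and keep the interval between peroxide addition and reading the same for all wells. She can then subtract a peroxide-free blank and express each signal relative to the wells without CO8. I recommend running the plate as planned, with no acetazolamide.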